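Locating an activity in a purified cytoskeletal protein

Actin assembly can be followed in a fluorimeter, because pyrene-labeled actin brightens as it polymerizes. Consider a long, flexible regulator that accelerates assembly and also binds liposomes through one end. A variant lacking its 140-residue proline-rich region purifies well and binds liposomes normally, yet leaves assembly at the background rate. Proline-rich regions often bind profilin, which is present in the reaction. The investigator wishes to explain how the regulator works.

It is tempting to conclude that the region acts through profilin. However, removing a long stretch also changes the surroundings of everything beside it, and an untouched neighbor may stop working. Liposome binding vouches only for the distant end.

Two sets of constructs resolve the ambiguity. Progressive truncations from either end reveal the shortest active fragment. Abutting deletions of roughly 10 to 25 residues, spanning the region and both its borders, reveal what the complete protein requires. For each, divide the assembly rate above background by the wild-type rate above background in the same run. If only a border deletion eliminates activity, and a fragment containing that border works without the proline-rich region, the activity belongs to the border. An inactivating deletion within the region instead favors the original assignment.

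Even a short deletion changes both sequence and distance. To separate them, restore the original length with scrambled or unrelated residues. An activity that recovers probably depends on spacing. This verdict must be reached afresh for every activity, since one linker can serve them differently.

Partners come last. Activity that persists after small mutations have eliminated profilin binding would argue against that partner.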